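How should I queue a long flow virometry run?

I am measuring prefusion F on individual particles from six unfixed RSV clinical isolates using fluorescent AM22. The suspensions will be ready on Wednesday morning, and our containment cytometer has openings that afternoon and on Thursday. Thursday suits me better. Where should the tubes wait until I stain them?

Most people would reach for the fridge, but many RSV isolates deteriorate faster at 4 °C than at 20 °C. By Thursday, a sensitive one could stain dimly with AM22 despite normal total F. Take Wednesday's slot and hold the tubes briefly at 20 °C, where some decline still occurs. Don't assume ice is safe.

Conformational data are sparse, so test each isolate at both temperatures before waiting longer. Measure background-subtracted AM22 (P) and palivizumab (T) signals in triplicate, and refrigerate only if P/(P + T) stays near its initial value for the entire wait.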